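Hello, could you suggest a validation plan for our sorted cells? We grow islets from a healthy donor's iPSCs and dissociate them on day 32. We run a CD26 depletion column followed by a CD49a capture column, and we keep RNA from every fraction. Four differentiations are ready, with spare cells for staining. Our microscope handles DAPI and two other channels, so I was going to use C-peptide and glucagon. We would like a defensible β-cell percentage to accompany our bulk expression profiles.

A fraction like yours consists of whatever escapes the first column and sticks to the second. Neither column selects on hormone content, and δ cells can be retained with the β cells, possibly as something like one cell in six. Your bulk profiles would then include their transcripts. Experience varies among labs and the mechanism is unconfirmed, so measure it in your own line.

The essential change is to **pair C-peptide with somatostatin**. With glucagon as the partner, δ cells would simply appear unstained.

1. Plate captured cells from each differentiation at low density, so that touching cells are not read as one, and apply both antibodies and DAPI.
2. Assign about 500 cells per preparation to four groups: C-peptide-only (presumptive β), somatostatin-only (δ), double-positive (polyhormonal) and double-negative (other).
3. Express each group as a proportion p of all n DAPI+ cells. The first group is your purity estimate, and the second is δ carryover. Quote each with a 95% counting margin of 1.96 × √(p(1−p)/n).
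4. Use your saved RNA to measure INS, GCG and SST in the CD26+, CD49a+ and flow-through fractions. SST that is highest in the captured cells supports co-purification, however good the INS enrichment looks.
5. If GCG stays high or many cells are double-negative, stain another aliquot for glucagon and SLC18A1 to look for α and enterochromaffin cells.
6. Where carryover is substantial, call the material β-enriched with δ cells. Compare δ proportions across any conditions you analyze, because a shift can resemble regulation, particularly of SST and HHEX. Use the proportion as a covariate if you have enough replicates, though four preparations leave little room for that.
7. Before claiming that a key gene is expressed by β cells, co-stain its product with C-peptide and with somatostatin. If δ cells show almost no signal, they are an unlikely source.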